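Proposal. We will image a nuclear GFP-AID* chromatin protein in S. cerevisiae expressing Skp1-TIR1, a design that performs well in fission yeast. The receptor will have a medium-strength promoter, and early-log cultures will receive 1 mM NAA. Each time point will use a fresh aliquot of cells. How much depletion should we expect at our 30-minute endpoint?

Review. Photobleaching would be the routine objection, but fresh aliquots dispose of it.

My concern is that the endpoint rests on a tool's performance in a different species. Neither such a precedent nor an appealing mechanism guarantees that a modification will help in a new host, and it may even have the opposite effect.

Tethering Skp1 ought to favour ligase assembly, yet in budding yeast it slows degradation, for an unknown reason. Expect only partial depletion at 30 minutes. An unchanged phenotype would then say little about the protein's function.

As a guide from reporters, Skp1-TIR1 needs about two hours to clear the nucleus, and plain TIR1 about 20 minutes. If the endpoint is fixed, change to plain TIR1, and budget for losing around 30% of the protein before induction, measured against a receptor-free tagged strain. If the starting level matters more, retain the fusion, which largely preserves it, and extend imaging to three hours. Either way, time clearance of the actual target first.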